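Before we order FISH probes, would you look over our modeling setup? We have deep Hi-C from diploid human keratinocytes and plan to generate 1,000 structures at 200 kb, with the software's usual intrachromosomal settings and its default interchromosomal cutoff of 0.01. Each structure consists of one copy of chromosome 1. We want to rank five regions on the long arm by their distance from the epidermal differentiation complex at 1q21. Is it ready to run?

Yes, you can run it as configured. An interchromosomal cutoff of 0.01 causes trouble when a whole-genome model is used to locate chromatin within the nucleus. There, many rare contacts jointly position the chromosomes, and a population of this size and resolution needs a cutoff near 0.002. Your structures each hold a single chromosome, so that setting has no contacts to act on. Your question also concerns only folding within that chromosome.

Load the chromosome 1 contacts from strongest to weakest, down to your normal intrachromosomal limit. Let contact assignment and coordinate refinement alternate until each stage settles. In every finished structure, measure the distance from the 1q21 target to each of the five regions. Rank the regions by median distance and report the spread as well.

Repeat from fresh starting coordinates to confirm that the order holds, treating regions that swap places as tied. Then choose probes covering the nearest and farthest regions, so that FISH provides an independent test of the ranking.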